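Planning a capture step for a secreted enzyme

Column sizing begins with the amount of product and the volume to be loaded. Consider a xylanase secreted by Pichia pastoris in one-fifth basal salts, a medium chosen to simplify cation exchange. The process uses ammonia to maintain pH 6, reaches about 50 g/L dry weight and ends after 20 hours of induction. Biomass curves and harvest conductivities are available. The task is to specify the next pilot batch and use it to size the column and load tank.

Include about 5 g/L ammonium chloride in the starting medium, and size the equipment for that supplemented harvest. Otherwise, sudden proteolysis may leave nothing to capture, with no warning from daily samples.

Ammonia titration is an unreliable safeguard because it responds only to acidity. At pH 5.5 to 6, with all terms in mM:

Starting ammonium ≈ 1.1 × phosphoric acid − KOH + ammonium from added salts.

This gives about 350 mM at full strength but only 70 mM at one fifth. Protease release by nitrogen-starved cells is a plausible, unconfirmed reason for the losses.

1. For each liter, mix 5.3 mL of 85% phosphoric acid, 0.2 g calcium sulfate, 3.5 g potassium sulfate, 2.8 g magnesium sulfate heptahydrate and 0.8 g KOH with the normal glycerol and trace salts.
2. Dissolve 5 to 6 g ammonium chloride per liter, which contributes about 100 mM ammonium. Then adjust the pH with ammonia and inoculate.
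3. Beginning with the glycerol feed, determine ammonium and retain supernatant every few hours. Replenish ammonium well before it runs out.
4. Examine the samples on reducing gels, since disulfide bonds can conceal cuts, and harvest at the maximum of intact enzyme. If breakdown continues with plentiful ammonium, try a shorter induction and lower biomass.
5. Measure the harvest conductivity. The supplement adds roughly 12 mS/cm initially, so provide for dilution or diafiltration to binding conditions.
6. Divide the mass of intact enzyme by the resin's dynamic binding capacity under those conditions, and add a margin. Size the tank for the conditioned volume.

Trim the supplement to save buffer only after a comparison run shows that the enzyme survives. The dose derives from experience with a few related proteins in slow methanol-utilizing strains, without controlled testing. Faster strains, denser cultures and longer inductions may require more nitrogen, along with more phosphate, potassium and magnesium.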